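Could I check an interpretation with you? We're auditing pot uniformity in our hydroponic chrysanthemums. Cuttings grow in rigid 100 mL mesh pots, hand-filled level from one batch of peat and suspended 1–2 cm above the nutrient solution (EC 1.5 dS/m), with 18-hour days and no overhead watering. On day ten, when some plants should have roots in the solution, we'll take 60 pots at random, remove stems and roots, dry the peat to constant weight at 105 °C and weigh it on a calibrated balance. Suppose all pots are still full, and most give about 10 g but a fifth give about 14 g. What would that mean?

The heavy pots would contain an extra 4 g of dry material in the same 100 mL, so the question is whether that much could have arrived, or left the others, in ten days.

Fertiliser salts are a candidate, because solution reaching the peat can evaporate and leave solids that survive the oven. At 1.5 dS/m, though, your solution holds roughly a gram of salts per litre. Each heavy pot would need to collect the residue from about four litres, or 400 mL a day. That is far beyond plausible evaporation from such a small pot, especially one supplied across an air gap by a few young roots.

Roots reaching the solution could make some pots much wetter, but drying to constant weight removes that difference. Fine roots missed during cleaning cannot account for it either. Four grams of dry root represents tens of grams of fresh tissue, far more than a ten-day chrysanthemum cutting produces, and you could hardly overlook it.

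The lighter pots might instead have lost peat through the mesh or on the discarded roots. However, they would have to lose nearly 30 percent of their contents. There is no overhead watering to wash it out, peat decomposes much too slowly, and every pot is still full. Crumbs clinging to roots could add some scatter, but would hardly remove a similar large amount from four pots in five.

That leaves the amount put in at the start. Peat is very compressible, and filling level fixes its volume without fixing its mass. Dry bulk densities of 0.10 and 0.14 g per mL are both ordinary, and firmer pressing or a denser portion of the same batch could readily separate them.

I would confidently report this as uneven filling, with about a fifth of the pots packed roughly 40 percent more densely than the rest. Your method is adequate to show that, and it is just the sort of variation the audit should catch.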